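A test can overlook any version of its target that lacks the feature it recognises. Oceanographers count the symbiont Richelia inside diatoms by its orange fluorescence. In some blooms it glows red like its host's chloroplasts, for unknown reasons, and occupied cells look empty on filters.

Similarly, three DNA variants identify livestock strains of Staphylococcus aureus CC398 in Europe and North America. A separate animal-adapted lineage in China lacks that signature and is classed as human-associated. Both tests recognise only the familiar version.

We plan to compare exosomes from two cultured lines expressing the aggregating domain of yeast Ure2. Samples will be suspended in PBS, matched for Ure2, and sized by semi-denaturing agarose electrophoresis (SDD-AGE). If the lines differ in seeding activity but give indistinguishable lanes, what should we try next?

This comparison also admits only targets with a particular trait, so variation among the rest goes unrecorded. Long SDS-resistant polymers correspond to the orange symbionts and recognised strains. Small or fragile assemblies could be overlooked, making unlike samples seem equivalent.

Exosomes carrying Sup35 NM can hide marked oligomer differences from SDD-AGE. For Ure2 this is a suspicion, which cross-linking before detergent should test. Start with 0.005% glutaraldehyde for 15 minutes at 37°C, then quench with Tris, run SDS-PAGE and blot. Titrate to reveal oligomers while leaving lysate containing only soluble Ure2 monomeric. Include exosomes from those control cells too, since soluble cargo may smear in vesicles even when the lysate does not.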